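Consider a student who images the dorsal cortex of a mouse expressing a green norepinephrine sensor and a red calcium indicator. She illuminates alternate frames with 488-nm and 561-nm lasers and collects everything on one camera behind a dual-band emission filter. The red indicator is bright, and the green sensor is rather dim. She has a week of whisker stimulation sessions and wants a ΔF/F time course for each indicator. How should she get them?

Measure how much red fluorescence lands in the blue-lit frames, because that is what she will need to subtract. Blue light excites red indicators directly, and even a few percent of a bright red signal can distort a dim green one. Taking ΔF/F straight from the raw frames could make calcium look like norepinephrine.

Can she trust the red frames she will use for that subtraction? You should ask whenever you see one camera and a multiband filter. A phosphor-converted 565-nm LED has a second peak near 425 nm, which can slip through its excitation filter and light up the green sensor. Such a rig needs a 450-nm longpass first. But her source is a 561-nm laser, which has no such peak. She needs no extra filter, and her recordings stand.

So she calibrates as usual. She images purified red protein, purified green protein and a buffer blank over a range of powers and exposures. Energy, E, is power times exposure, and R is off-peak energy divided by on-peak energy. For each protein at each R, she subtracts the blank and plots off-peak against on-peak fluorescence. The slope is the crosstalk ratio, C, and she takes the value matching her sessions. The green protein should contribute next to nothing under the 561-nm laser.

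Now she computes F488(corrected) = F488 − C(red) × F561 on the intensities, and converts to ΔF/F afterward. The red frames go to ΔF/F directly. Bear in mind that subtraction costs her some noise and takes no account of hemoglobin absorption. If the contamination proves small beside her green signal, she leaves it alone.

Last, she varies C and examines the cross-correlation between channels. A negative notch at zero lag suggests she has removed too much. Zero correlation is not the goal, because norepinephrine and calcium can rise together. If a response remains doubtful, she repeats the experiment with a ligand-insensitive green sensor.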